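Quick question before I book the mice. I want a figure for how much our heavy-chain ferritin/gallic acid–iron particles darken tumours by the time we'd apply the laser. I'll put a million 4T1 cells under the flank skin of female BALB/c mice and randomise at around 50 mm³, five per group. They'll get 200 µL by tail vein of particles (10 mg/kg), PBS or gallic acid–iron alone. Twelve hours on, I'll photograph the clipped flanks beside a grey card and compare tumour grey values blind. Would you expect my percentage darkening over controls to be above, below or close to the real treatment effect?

I'm thinking about what besides treatment could shift the grey values between groups. The grey card lets you correct for exposure, clipping removes the fur, and blind reading keeps your expectations out of the outlines. Scabs cross my mind, since 4T1 tumours can ulcerate and form dark crusts. But that mostly happens when they're much bigger. At 50 mm³ yours will be only about 5 mm across, and they'll barely grow in twelve hours. Randomisation also means an occasional early scab is as likely to land in a control group, so it would add scatter without pushing the estimate consistently either way.

I'd normalise each tumour to its card, then calculate 100 × (control mean − treated mean) / control mean. Use PBS for the total effect and gallic acid–iron for what the particle formulation adds, and give confidence intervals, since five per group leaves some sampling noise.

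I'd expect your percentage to be close to the real visible darkening at twelve hours, so go ahead and book the mice.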